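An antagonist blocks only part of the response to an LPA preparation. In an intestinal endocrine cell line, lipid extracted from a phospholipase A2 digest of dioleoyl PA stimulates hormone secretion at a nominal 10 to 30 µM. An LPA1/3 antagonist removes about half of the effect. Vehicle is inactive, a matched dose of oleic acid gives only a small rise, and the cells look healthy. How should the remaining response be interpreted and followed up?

The remaining response may well still be due to LPA, through either incomplete blockade or another receptor, though another lipid in the digest could contribute. Common LPA1/3 antagonists such as Ki16425 are competitive, and 10 to 30 µM LPA is far above what the receptors normally need. Intestinal cells can also express LPA2 and LPA5.

Start by measuring the preparation's LPA content, then compare it with synthetic oleoyl LPA from 10 nM to 30 µM, with and without antagonist (typically 10 µM for Ki16425). Keep fatty-acid-free BSA constant at 0.1%. Complete inhibition at low LPA that is overcome at higher doses indicates competition. A resistant component shared by both preparations suggests another receptor, so check expression by qPCR and follow with selective antagonists or knockdown.

If only the digest shows resistant activity, check for monoolein, which can stimulate gut hormone secretion through GPR119. Bee venom PLA2, if you used it, can generate this from LPA, probably through contaminating phosphatase. The amount is uncertain, so run the extract beside monoolein standards in hexane/diethyl ether/acetic acid (60:40:1) and stain with primuline. If it is present, test a matched dose with and without synthetic LPA.

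Also suspect residual PA, carried-over PLA2, or oleic acid acting together with LPA, which testing it alone does not exclude. Test an extracted enzyme-only blank, undigested PA, and synthetic LPA plus equimolar oleic acid. Repurifying by TLC should remove these contaminants, or you can simply switch to synthetic material.

Include an LDH release assay, because healthy-looking cells can leak hormone at these lipid concentrations, and an antagonist-only control. For now, describe the response as partly sensitive to LPA1/3 antagonism, without calling the remainder LPA-independent.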